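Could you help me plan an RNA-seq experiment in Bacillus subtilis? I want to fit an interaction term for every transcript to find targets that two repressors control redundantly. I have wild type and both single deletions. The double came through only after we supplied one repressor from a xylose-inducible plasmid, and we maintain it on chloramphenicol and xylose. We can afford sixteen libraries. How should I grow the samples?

Most people would wash out the xylose and harvest. But leaky repressor could hide shared targets, and chloramphenicol and plasmid burden would enter your interaction terms. Needing the plasmid for construction does not show that the finished strain needs it, so try curing first.

1. Freeze the strain. Passage several cultures in rich medium without drug or xylose, diluting 1:1,000 daily for several days.
2. Replica plate colonies from each passage and keep the earliest sensitive ones. Confirm both deletions and plasmid loss by PCR, including primers inside the supplied gene.
3. Sequence the parent, plasmid carrier and cured clones, since all clones inherit mutations acquired during construction.
4. Restore any additionally mutated gene, confirm expression and measure growth. Poorer growth suggests suppression. Also disrupt it alone in the parent and check your transcripts.
5. Prepare four biological replicates of each plasmid-free genotype without additives, recording growth.

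Viability is not guaranteed. If the double retains a plasmid that wild type readily loses, or cured clones are very sick or suppressor-dependent, withdraw xylose, measure residual repressor and label those libraries as depleted.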